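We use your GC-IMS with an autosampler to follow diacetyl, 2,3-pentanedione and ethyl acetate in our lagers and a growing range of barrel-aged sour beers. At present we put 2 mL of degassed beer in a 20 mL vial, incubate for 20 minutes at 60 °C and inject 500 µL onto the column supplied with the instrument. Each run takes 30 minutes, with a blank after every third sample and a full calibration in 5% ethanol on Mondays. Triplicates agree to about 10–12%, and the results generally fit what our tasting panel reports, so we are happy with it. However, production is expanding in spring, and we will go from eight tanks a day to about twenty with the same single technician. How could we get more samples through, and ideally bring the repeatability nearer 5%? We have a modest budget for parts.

I'd shorten the run first, since twenty samples plus blanks currently need over 13 hours. Keep the flow programme until 2,3-pentanedione has eluted, then ramp towards the maximum permitted carrier flow and aim for 15 minutes. Overlap incubations in the autosampler. If a blank after your strongest sour is clean, run lagers first and blank every tenth sample. Twenty tanks plus checks should then take about seven hours.

For repeatability, try 100 to 200 µL injections to reduce ethanol and ester overload, provided diacetyl remains measurable at your release limit. Degassing loses volatiles, so weigh ice-cold, gently decanted beer into vials and cap immediately. Keep incubation and tray waiting times consistent, because precursors continue forming diketones. Spend the budget on a fresh syringe, good septa and, if affordable, tray cooling.

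Before scaling up, check spike recovery in a sour, since extra ethanol alters response. If recovery is poor, dilute to 5% alcohol or use standard addition. Acetic acid overlaps diacetyl and ethyl acetate on some low-polarity setups but not others, so also run the three separately, with the acid at your sourest beer's level and pH. Persistent overlap would justify a wax column.

Compare both methods for a week, including six replicates of one beer, then use single injections with a daily control, repeating only borderline tanks.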